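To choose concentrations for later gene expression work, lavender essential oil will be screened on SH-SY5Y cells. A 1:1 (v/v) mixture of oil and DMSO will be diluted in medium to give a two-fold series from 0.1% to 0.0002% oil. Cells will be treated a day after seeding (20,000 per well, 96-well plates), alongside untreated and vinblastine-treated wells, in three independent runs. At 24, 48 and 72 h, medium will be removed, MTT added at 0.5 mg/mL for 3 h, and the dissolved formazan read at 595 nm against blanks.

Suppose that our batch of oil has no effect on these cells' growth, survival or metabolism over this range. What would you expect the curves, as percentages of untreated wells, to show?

An inactive oil should give flat curves, close to 100% of the untreated wells at every concentration and time point.

The one thing that rises along with the oil is DMSO, which the untreated wells lack. If it harmed the cells, the top of the series would dip and the oil would get the blame. However, a 1:1 mixture means that the highest dose contains only 0.1% DMSO, the next 0.05%, and the lowest a trace. SH-SY5Y cells generally tolerate 0.1% over three days, and appreciable losses in MTT signal usually need something approaching 1% or more. Any solvent effect here should be lost in ordinary variation between wells.

The flat curves therefore hold. Expect values scattered around 100%, by roughly 10%, with no consistent dose trend across the three runs and no IC50 to fit. Raw absorbance should rise as the cells grow, but normalising to each day's untreated wells removes that. Vinblastine at an effective dose should fall well below 100%, most clearly at 48 and 72 h.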